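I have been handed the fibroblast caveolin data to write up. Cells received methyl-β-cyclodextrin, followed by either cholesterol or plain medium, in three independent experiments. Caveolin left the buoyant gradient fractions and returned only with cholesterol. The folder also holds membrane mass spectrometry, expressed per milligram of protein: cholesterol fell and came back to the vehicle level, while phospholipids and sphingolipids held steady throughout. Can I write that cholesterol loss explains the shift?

My worry would be that cyclodextrin can also remove phosphatidylcholine and sphingolipids, with added cholesterol making up for their absence. Rescue would then leave the cause open. Labs differ on how much of this happens, so I need to check these particular cells.

The folder already answers that. The other classes were measured against protein and stayed put. Only cholesterol fell, and replacing it restored flotation without overshoot. The usual reading therefore holds, and I will write that the data support cholesterol loss as the cause of caveolin's displacement.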